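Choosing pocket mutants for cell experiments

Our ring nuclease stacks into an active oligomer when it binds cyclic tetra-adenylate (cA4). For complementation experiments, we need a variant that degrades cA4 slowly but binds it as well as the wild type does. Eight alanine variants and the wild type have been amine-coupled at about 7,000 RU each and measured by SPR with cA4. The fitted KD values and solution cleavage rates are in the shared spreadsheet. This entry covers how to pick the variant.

Most people would first pick the slow variant whose KD matches the wild type's. That can select a damaged binder. Densely coupled wild type can assemble and cleave, and product release reads as dissociation. Roughly, KD,app = (koff + f × kcat)/kon, where f is the fraction of bound ligand in active oligomers. An inactive variant could therefore bind tens of times more weakly and still appear to match.

1. Obtain non-cleavable cA4, fully 2′-fluoro if cleavage uses the 2′-OH. Verify its stability with enzyme by HPLC, since residual cleavage would restore the bias.
2. Measure wild type with both ligands at about six densities, halving the coupling concentration each time to separate neighbours.
3. Take the native KD's low-density plateau as the reference. Check that the analogue agrees at every density, because its modification could change binding. This also tests an explanation that so far rests on one protein.
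4. Remeasure every variant with the analogue, since even apparently monomeric mutants may assemble briefly and cleave.
5. Choose a slow cleaver whose analogue KD matches the wild type's, because that comparison excludes catalysis.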